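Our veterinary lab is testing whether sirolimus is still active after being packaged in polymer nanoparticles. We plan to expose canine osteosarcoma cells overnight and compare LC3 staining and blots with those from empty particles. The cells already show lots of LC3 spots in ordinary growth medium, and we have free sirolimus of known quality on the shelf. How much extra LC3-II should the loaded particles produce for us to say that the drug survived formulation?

Treat the cells with your free sirolimus first, at the intended dose and time, and see whether LC3 goes up or down. Spotty resting cells may have high autophagic turnover. Inhibiting mTOR can then boost degradation beyond production, so successful delivery could leave less LC3-II. The evidence comes from one renal cancer line given high-dose temsirolimus, so dog cells may differ.

Compare solvent, free drug, empty particles and loaded particles, each with and without chloroquine. Start at 40 µM and check viability, shortening the exposure if needed, because overnight combinations can be lethal. Quantify LC3-II/actin and the proportion of cells with over 20 spots, scoring at least 200.

Build a reference range from three or more independent free-drug runs, dividing each treatment by its matching control. If free drug lowers LC3, look for a comparable decrease with loaded particles that chloroquine prevents, plus loss of phospho-S6 without chloroquine. If it raises LC3, look for that instead.

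Chloroquine alone must cause accumulation. Inspect the empty-particle wells too, since carriers can disturb lysosomes themselves.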